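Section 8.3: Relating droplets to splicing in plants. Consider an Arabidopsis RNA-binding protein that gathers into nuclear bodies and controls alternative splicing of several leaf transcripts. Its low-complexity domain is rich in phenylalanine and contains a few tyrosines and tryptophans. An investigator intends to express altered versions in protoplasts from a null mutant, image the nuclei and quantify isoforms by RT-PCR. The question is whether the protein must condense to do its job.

A mutant that loses both droplets and splicing does not show that one depends on the other, because the substituted residues can have more than one role. Human TDP43 illustrates the difficulty. In cultured cells, replacing all the aromatics flanking its conserved helix severely impairs reporter splicing, at least partly because two tryptophans contribute separately from droplet formation. Changing only the phenylalanines to serine blocks visible condensation yet largely preserves splicing.

Whether a plant protein divides its work similarly is untested, so assume that any aromatic type could have a second role. Make separate serine-substitution mutants for each type, leaving conserved structured segments intact. Score nuclear bodies against nuclear fluorescence. Measure splicing in null cells given nothing, wild type or mutant, with protein levels matched. Include native transcripts alongside any reporter, since all-aromatic TDP43 mutants retain substantial endogenous activity despite failing on a reporter.

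A diffuse mutant that still splices shows that bulk condensation is unnecessary for those transcripts. The first thing to try is replacing the most abundant type, so begin here with the phenylalanines alone, and widen the substitution only if nuclear bodies remain.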